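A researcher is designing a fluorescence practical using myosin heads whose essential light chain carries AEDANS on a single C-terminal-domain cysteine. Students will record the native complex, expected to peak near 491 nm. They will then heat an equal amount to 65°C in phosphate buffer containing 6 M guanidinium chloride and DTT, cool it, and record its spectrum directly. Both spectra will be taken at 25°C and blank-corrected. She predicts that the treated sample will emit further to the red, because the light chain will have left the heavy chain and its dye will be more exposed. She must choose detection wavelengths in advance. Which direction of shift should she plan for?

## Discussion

AEDANS emits further to the red as its surroundings become more polar and mobile. A peak near 491 nm indicates partial shielding in the native complex, since the fully exposed dye in water emits at roughly 510 to 520 nm. The direction of the shift therefore depends on where the dye ends up after treatment.

Leaving the heavy chain would not by itself guarantee greater exposure. A released light chain that stayed folded, or refolded on cooling, could tuck the dye against its own hydrophobic surface. Heated myosin heads could also aggregate and trap labelled chains. Either outcome could cancel or reverse the predicted shift in ordinary buffer. Here, however, the sample is measured directly in 6 M guanidinium chloride, with no dilution or dialysis. Both chains should remain unfolded and soluble at 25°C, leaving little opportunity for a pocket to form or for the complex to reassemble.

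The dye should stay on the light chain because its thioether linkage is not reduced by DTT, which also prevents disulfide crosslinking. Nothing is pelleted or fractionated, so no unusual subpopulation is selected. Concentrated guanidinium chloride is still a highly polar solvent, and its modest extra viscosity will not prevent solvent relaxation during the dye's nanosecond lifetime. Matching the temperatures and subtracting blanks takes care of thermal and background differences.

She can plan for a red shift with high confidence, with the exposure arising from unfolding as well as dissociation. The treated peak will probably lie around 505 to 520 nm and be dimmer. Excitation near 340 nm with emission recorded from about 420 to 600 nm should capture both peaks, or 490 and 515 nm would serve as fixed detection wavelengths.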